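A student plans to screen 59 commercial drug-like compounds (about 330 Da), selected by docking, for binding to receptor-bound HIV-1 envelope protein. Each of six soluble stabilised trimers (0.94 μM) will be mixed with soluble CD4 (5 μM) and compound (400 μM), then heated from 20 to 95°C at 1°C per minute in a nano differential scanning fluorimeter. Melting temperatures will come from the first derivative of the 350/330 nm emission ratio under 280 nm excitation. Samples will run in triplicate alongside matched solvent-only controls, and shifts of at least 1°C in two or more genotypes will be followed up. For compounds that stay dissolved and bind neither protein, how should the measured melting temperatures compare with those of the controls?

A compound that binds neither protein should leave the true melting temperature alone, but I need to consider what the instrument sees. The signal comes from a few tens of micromolar tryptophan, while the compound is at 400 µM, and docked drug-like molecules are usually aromatic.

Absorption is my first concern. A plausible extinction coefficient of 10,000 per molar per centimetre gives an absorbance of roughly 0.2 across a capillary. Dimming the excitation largely cancels in the ratio, and constant unequal absorption at 330 and 350 nm only rescales it. This should matter mainly for very strong absorbers that leave a noisy trace.

Compound fluorescence is more serious, because it adds to the two channels unequally and changes with temperature. With roughly ten times more compound than tryptophan, even a modest emitter can rival the protein. Unfolding changes the ratio only slightly, so a large, curving background can displace or bury the derivative peak. Excess CD4 contributes its own transition, making the peak harder to assign. Errors of 1°C are quite plausible, and solvent-only controls cannot correct them. The same artefact would also recur across triplicates and genotypes, satisfying the hit rule.

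I therefore expect optically quiet non-binders to match the controls within a few tenths of a degree, but an appreciable subset is likely to give false shifts in either direction or unreadable curves. Identifying them requires running each compound alone through the same ramp and inspecting both raw channels. I would confirm surviving hits by calorimetry or surface plasmon resonance before calling them binders.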